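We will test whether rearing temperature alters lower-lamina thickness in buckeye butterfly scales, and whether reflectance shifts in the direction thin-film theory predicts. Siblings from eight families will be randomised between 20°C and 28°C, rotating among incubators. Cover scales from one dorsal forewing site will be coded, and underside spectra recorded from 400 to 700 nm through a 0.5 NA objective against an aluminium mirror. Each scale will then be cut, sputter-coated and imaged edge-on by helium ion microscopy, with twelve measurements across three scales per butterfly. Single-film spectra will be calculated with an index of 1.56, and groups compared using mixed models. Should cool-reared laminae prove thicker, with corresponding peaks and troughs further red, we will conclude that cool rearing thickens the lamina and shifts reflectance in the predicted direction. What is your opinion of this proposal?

A scale's lower lamina is laid down in the pupa, when rearing temperature can act on the cell that secretes it. By adulthood that cell has died, leaving dry cuticle. So I ask whether anything between plucking and imaging could alter this record, and there is no living response to handling or room temperature to worry about.

The scale first sits under a lamp in room air. Humidity could swell it slightly, but I see no reason for that to track rearing group. It is then cut, coated and placed under vacuum. Coating would change its reflectance, but the spectra have already been taken. Added metal or slight drying could shift apparent thickness, yet should do so similarly in both groups. An oblique view of the cut edge could also bias readings, although coded scales and repeated measurements make a consistent false difference unlikely.

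Next I consider the light. A 0.5 NA objective admits rays up to 30 degrees, or about 19 degrees inside cuticle of index 1.56. My rough estimate is that averaging over this cone moves features two to three percent towards the blue. That affects exact agreement with a normal-incidence calculation, but preserves the direction of a thickness effect. The same holds for a modest error in the assumed index.

Could cool rearing simply add pigment? It could, and absorption would alter brightness and contrast. However, viewing the underside puts the lamina first in the light path, and broad absorption is unlikely to move corresponding peaks and troughs together. Thickness is also measured independently on the same scales, so the argument is not circular. Splitting families and rotating incubators address genetic and chamber effects, while slower development is part of how temperature acts.

I would go ahead as planned. I am fairly confident that the remaining risks affect absolute values more than the comparison, and the proposed conclusion claims only a direction, which these measurements can support for cover scales at the sampled site.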